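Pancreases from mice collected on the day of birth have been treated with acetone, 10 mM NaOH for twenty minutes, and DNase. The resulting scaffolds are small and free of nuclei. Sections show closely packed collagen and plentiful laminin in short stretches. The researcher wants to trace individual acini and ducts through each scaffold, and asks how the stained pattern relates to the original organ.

Staining reports which proteins survived and where they ended up. Abundant but packed, fragmented signal therefore suggests that the material stayed while its layout collapsed.

Newborn matrix probably needs cells to prop it open. Any successful extraction removes that prop, so gentler alkali is insufficient. Reinforcement must come first, and it must leave cells removable. That excludes aldehydes and favors EDC, a carbodiimide that couples carboxyls to amines and is believed to remain outside unbroken cells.

Hence, begin with fresh, intact pancreas in newly prepared 5 mM EDC in 0.1 M MES, pH 4.7, for five minutes at room temperature. Follow with two hours of acetone, changed halfway, 10 mM NaOH until transparent, and about 500 U of DNase I for two hours at 37°C. Agitate throughout, rinsing with ultrapure water after each treatment. Wash for three days in PBS with penicillin and streptomycin.

This reasoning predicts open acini and continuous laminin. Support is qualitative, so compare with native and uncrosslinked samples, and confirm the loss of nuclei, cytoplasm and E-cadherin before tracing.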